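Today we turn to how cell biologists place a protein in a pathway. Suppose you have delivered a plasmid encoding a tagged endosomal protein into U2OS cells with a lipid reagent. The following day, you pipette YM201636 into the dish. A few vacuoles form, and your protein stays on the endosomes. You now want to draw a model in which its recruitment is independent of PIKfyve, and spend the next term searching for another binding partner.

That whole model depends on the kinase having been well inhibited. What is your evidence? You will point to the vacuoles, but they can form at low doses. In HeLa cells, four hours at 100 nanomolar is enough for a mild effect. You could lose much of a micromolar dose and still see some.

And here you have a way to lose it. YM201636 can precipitate readily in the presence of transfection reagents, and you put it straight into a transfected culture. Replacing the medium once would still leave a residue. Nor has anyone established that waiting a day solves the problem.

So do the experiment again, and write this down: wash at least three times with complete medium before the drug goes on.

Begin by warming at least eight millilitres for each 35 millimetre dish. Dilute the inhibitor in a portion that has had no contact with reagent. Take off the old medium, gently run in about two millilitres without drug, rock the dish, and draw it off. Do that three times or more, keeping the monolayer moist. Your vehicle and untransfected dishes get exactly the same handling. Now add the treatment, start timing, and put everything back in the incubator. Because these are U2OS cells, work out the dose and duration in washed cultures of that line.

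Go to the microscope after dosing, and again before collecting images. Are there crystals that the transfected vehicle dish lacks? Do mock-transfected cells vacuolate less than untransfected cells given the same solution? If either answer is yes, repeat with further washes before reaching for more drug. We have only a bench observation behind this precaution, so three may not be the ideal number.

Finally, confirm with apilimod, starting around 30 to 100 nanomolar for four hours. If the cells respond strongly to both inhibitors and your protein still stays put, you have grounds to start that search.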